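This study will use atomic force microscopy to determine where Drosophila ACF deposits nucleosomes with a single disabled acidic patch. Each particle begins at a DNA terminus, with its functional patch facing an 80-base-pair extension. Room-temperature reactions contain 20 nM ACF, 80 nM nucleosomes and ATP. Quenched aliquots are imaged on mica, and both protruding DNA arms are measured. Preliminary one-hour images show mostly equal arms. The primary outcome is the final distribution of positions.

**Sampling.** Equal arms at one hour will be treated as provisional. These octamers are expected to cross the center, and with less ACF than substrate, their onward movement can require days. We will therefore image aliquots taken at 0, 1, 4, 16 and 60 minutes and 4, 17, 48 and 90 hours. A concurrent 200 nM ACF reaction, with additional 15- and 30-second points, will preview the destination. Because this window derives from qualitative gels, a pilot will check it.

**Scoring.** We will report centered particles, terminal particles and bare DNA as fractions of all molecules. Controls will be symmetric wild-type nucleosomes and a 90-hour incubation without ATP. ATP-dependent bare DNA will count as a possible product. Histone-DNA cross-linking will identify which end is occupied.

**Decision rule.** A distribution will be called final only if late samples several-fold apart agree and resemble the excess-ACF distribution. Disagreement between concentrations will first be investigated as incomplete remodeling. Stalled reactions will receive fresh ATP or enzyme in separate aliquots. Continuing drift will be reported as a direction only.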